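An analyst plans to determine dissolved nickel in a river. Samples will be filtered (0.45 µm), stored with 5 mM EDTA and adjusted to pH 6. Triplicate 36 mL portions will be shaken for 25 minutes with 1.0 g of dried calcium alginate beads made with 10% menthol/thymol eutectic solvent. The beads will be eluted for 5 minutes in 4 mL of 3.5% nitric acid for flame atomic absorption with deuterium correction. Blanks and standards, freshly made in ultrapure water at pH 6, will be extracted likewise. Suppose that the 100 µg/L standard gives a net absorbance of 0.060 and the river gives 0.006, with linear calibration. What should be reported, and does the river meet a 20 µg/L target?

Direct proportion gives 100 × 0.006/0.060 = 10 µg/L, but this assumes that the beads recover nickel equally from samples and standards. Only the samples contain EDTA.

Besides keeping nickel off the bottle walls, EDTA holds it as a very stable anionic complex, with a conditional formation constant of roughly 10^14 at pH 6. At 5 mM, it is in nearly 15,000-fold excess over 20 µg/L nickel (0.34 µM). Alginate carboxylates cannot compete, and neutral menthol/thymol will not appreciably extract the charged complex. Calcium from the river or beads offers no rescue, because it binds EDTA about eight orders of magnitude more weakly. By stripping calcium, EDTA may also soften the beads. Most nickel will therefore be discarded with the water, while the standards extract normally and the blanks look clean.

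Natural organic matter and hardness ions could also lower recovery, but their effect should be minor beside that of the added chelator. Relative recovery need only fall below 50% to conceal an exceedance, and here it is probably close to zero. The small absorbance could represent baseline noise or a fraction of a much higher concentration.

No concentration should be reported, and compliance with 20 µg/L remains undetermined. Fresh samples should be filtered, preserved with nitric acid without EDTA, and adjusted to pH 6 just before extraction, with recovery checked by spiking river water. Alternatively, the stored samples can be measured directly by ICP-MS or graphite furnace absorption, with an EDTA blank. Adding EDTA to the standards would merely suppress their signal too.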